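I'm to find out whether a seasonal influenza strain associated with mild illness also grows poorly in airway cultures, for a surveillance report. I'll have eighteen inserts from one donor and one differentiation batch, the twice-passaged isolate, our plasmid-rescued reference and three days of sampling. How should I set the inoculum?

Donor variation is the obvious worry, but every insert shares a donor. What isn't shared is how my two materials were made, and equal stated doses can bring along unequal extras. One pentobarbital brand can suppress flow responses in rat arteries while another doesn't, possibly owing to additives.

My extras would probably be defective particles in the isolate, invisible to titration and able to hold back growth. I could end up explaining mild illness with a property of one tube.

The habitual 0.01 infectious units per cell won't reliably prevent that, since an isolate can look impaired at 0.01 and 0.1 but normal at 0.001. I'll run all three in triplicate for both viruses, with 0.001 recorded as primary. If poor growth appears only above that, I'll call it a probable stock artifact and request an independent stock to retest at 0.001 and 0.1.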